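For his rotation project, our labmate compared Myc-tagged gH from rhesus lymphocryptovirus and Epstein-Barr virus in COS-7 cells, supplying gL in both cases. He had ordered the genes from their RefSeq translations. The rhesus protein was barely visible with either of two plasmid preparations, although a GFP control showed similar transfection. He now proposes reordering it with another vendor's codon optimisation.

New codons would encode the same flaw. Near residue 614, the rhesus RefSeq entry contains a likely assembly error that costs the protein a cysteine and most of its expression while leaving the reading frame intact. Close homology and matching constructs offer no protection against this. He should align the entry with the independently resequenced genome and related gH proteins, examine each differing residue, and correct the disputed segment alone. Blotting both versions beside EBV gH, in dilutions from equal total protein, will show how much of the gap it explains.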